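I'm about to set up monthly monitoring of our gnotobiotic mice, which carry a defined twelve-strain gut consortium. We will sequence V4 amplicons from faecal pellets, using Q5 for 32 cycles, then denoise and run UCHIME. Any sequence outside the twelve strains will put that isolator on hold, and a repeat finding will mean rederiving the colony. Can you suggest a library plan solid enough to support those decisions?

Your main concern should be chimeras between resident strains, which could condemn a clean isolator. They can recur, so a repeat finding won't exclude them, and UCHIME can let a tenth to a half through at cycle numbers like yours.

Q5's accuracy is no safeguard. With a simple community and 30 cycles of V4 amplification, it can give about 8% chimeric reads where AccuPrime, with twice the base errors, gives about 1%. Your strains and reaction conditions could shift those figures, so measure them.

Pool DNA from pure cultures of the twelve strains. Amplify it with Q5, AccuPrime and KAPA HiFi at 32 and 27 cycles, and add the products to your next run. Note yield and error rate after denoising. Give mothur's seq.error all the strains' 16S sequences to identify chimeras, and see which survive UCHIME.

Move away from Q5 if another enzyme makes clearly fewer without sacrificing yield or acceptable accuracy. Whichever you use, cut cycles as far as the pellets allow and keep that protocol every month. Before holding an isolator, check whether the unexpected sequence is simply two residents joined together.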